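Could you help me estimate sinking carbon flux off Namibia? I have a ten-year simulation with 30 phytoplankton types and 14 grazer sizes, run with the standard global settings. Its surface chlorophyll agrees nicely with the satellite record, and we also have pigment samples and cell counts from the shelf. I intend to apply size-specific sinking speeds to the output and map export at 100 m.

Your export map depends on cell size, so check modeled diatom biomass against the shelf samples first. A low-prey refuge common to all grazers can fill an upwelling coast with slowly sinking picoplankton while chlorophyll looks right.

If yours is shared, rerun with each grazer responding only to summed, preference-weighted food exceeding 0.012·V^0.27 mmol C/m³, with V being grazer volume in µm³. This exposes small cells to grazing and lets larger ones build up. The scaling is provisional, so confirm that composition improves before applying your sinking speeds.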